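Filling a neuron with dye in a living brain slice is meant to reveal every spine, the tiny projections that receive synapses. Yet young neurons can show fewer spines this way than after fixation in the intact brain, possibly because the procedure makes them withdraw.

Dissociating tissue on ice is meant to preserve its RNA profile for sequencing. Cold does slow transcription, but the cells still turn on stress genes. Both methods look careful, and both give living cells an opportunity to change before being observed.

**Exercise**

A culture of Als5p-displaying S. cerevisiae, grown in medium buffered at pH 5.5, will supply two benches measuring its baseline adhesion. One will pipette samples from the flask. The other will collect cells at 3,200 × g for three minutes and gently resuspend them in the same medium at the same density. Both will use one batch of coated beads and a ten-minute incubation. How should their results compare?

**Solution**

The chemistry is identical, but one set of cells undergoes extra manipulation. Cells can sense treatments that seem mild to us, and carry the response into the assay. The flask sample is the counterpart of the intact brain, while gentle resuspension offers the same false reassurance as ice. These comparisons suggest a difference without giving its sign. For Als5p, binding goes up, probably because force clusters the adhesins, so the second bench would exaggerate the baseline.

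Expect roughly 1.7 times as much initial binding after that one spin and resuspension, although nobody vortexed. The figure rests on limited evidence, and neither slower spinning nor resting is a proven cure. Both benches should swirl the buffered culture just enough to suspend it and slowly transfer 1 mL per tube. Any later buffer exchange should first be rehearsed in the same medium and shown to reproduce this never-centrifuged value.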